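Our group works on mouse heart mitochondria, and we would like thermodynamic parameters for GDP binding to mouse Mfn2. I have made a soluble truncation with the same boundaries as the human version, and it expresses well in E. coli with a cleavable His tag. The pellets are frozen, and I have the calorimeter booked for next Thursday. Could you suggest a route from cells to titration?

The standard route uses about 400 mM salt and 5 mM MgCl₂, but it leaves truncated human MFN2 mostly dimeric and loaded with bacterial nucleotide. Your titration would miss any sites already filled. The evidence covers only one human construct and its mutants, so test your mouse protein first.

Denature a little conventionally purified material and look for GDP or GTP by ion-pair reversed-phase HPLC at 254 nm. If you find either, remove magnesium and raise the salt together.

At 4 °C, in HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol, use 1 M NaCl for lysis and Ni-NTA. Cleave during overnight dialysis against 800 mM NaCl, then remove the protease and tag. Introduce magnesium only when you gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, without DTT.

Repeat the HPLC, and use light scattering to check that the emptied protein remains a stable monomer. Then titrate 1–2 mM GDP into 80 µM protein. Judge occupancy by HPLC, since even empty preparations can give fitted stoichiometries below one.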